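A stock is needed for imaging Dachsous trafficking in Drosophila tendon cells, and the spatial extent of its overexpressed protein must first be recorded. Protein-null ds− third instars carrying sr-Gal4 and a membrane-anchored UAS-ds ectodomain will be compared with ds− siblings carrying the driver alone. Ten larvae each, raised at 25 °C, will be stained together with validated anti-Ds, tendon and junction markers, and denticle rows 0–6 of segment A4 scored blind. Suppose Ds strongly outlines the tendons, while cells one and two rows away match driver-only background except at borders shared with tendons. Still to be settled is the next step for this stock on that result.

The next step depends on whether signal at shared borders indicates protein outside the tendon cells. Two apposed membranes lie closer together than a light microscope can resolve, so Ds on a tendon surface necessarily appears to outline that side of its neighbour. Binding to Fat on the neighbouring cell should also concentrate it there. Spread would be indicated by staining on the neighbour's other borders, within its cytoplasm or in the next row, and all of those match background.

Another source of Ds could confuse the map, but both groups are protein-null. Any maternal contribution should be negligible by the third instar and would be shared by the siblings. Muscle attachment sites can trap antibody, yet driver-only larvae have the same attachments and are stained alongside. Independent markers and blind scoring make misidentified tendons unlikely, while appreciable driver activity in adjacent epidermis would have produced additional outlined cells.

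The construct itself deserves more attention. A membrane anchor does not prevent extracellular cleavage, and Ds can be proteolytically processed, so a little ectodomain might be released or carried away below the detection limit. That possibility would matter for a claim that no molecule ever reaches a distant cell. The present requirement is only to record where the overexpressed protein is detectable. Strong tendon staining beside background-level cells, across ten larvae per group, meets it, and a search for trace fragments would not alter the choice of stock.

An anchored ectodomain also lacks the native cytoplasmic tail and whatever sorting information that carries. Its movements may therefore differ from those of full-length Ds. This limits how later observations are described, but does not weaken the localisation result.

The protein should be recorded, with good confidence, as detectably confined to tendon cells and their shared borders in A4 at 25 °C. The stock then proceeds to imaging without further validation, with the resulting trafficking data attributed to the anchored ectodomain.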